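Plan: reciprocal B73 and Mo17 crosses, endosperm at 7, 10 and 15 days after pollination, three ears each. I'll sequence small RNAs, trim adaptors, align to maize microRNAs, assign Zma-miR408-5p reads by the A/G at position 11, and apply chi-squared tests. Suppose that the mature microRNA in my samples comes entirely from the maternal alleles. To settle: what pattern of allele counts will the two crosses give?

Your counts could be skewed if ligation or alignment favours one allele. An internal substitution can alter RNA folding and ligation efficiency, perhaps by roughly a few-fold, but that only rescales molecules that are present. It cannot create paternal reads from a purely maternal pool. Endosperm has two maternal genomes and one paternal, so equal expression per copy gives 2:1. Making that resemble even 99:1 would take about a fiftyfold bias, which would have to reverse between crosses. Just allow the position 11 mismatch during alignment, or include both sequences, so that neither is discarded.

Miscalled bases and index hopping might contribute roughly 0.1 to 1% apparent paternal reads, far below the 33% expected from biallelic expression. Even with only 30 informative reads, you would be comparing about zero paternal reads with an expected ten.

You should therefore see essentially all reads carrying the B73 base in B73 × Mo17, with the mother written first, and essentially all carrying the Mo17 base in Mo17 × B73. The predominant A or G will switch with the mother at 7, 10 and 15 days, wherever the microRNA is adequately detected. Run the chi-squared tests against 2:1 maternal to paternal, and expect a strong maternal excess in both directions.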